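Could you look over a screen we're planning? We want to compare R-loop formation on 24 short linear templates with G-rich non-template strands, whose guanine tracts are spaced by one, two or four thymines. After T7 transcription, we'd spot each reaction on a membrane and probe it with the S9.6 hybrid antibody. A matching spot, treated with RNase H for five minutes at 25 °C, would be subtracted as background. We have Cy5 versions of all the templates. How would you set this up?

First make sure that your background spot really is background. On native gels, templates like yours give a slow R-loop containing a DNA:RNA hybrid quadruplex and a fast one containing a DNA quadruplex. Your mild treatment removes the first but only part of the second, leaving most behind when the loops are shortest. It's unproven that the survivor retains an intact hybrid for S9.6 to bind. If it does, you'd subtract real signal, especially from your single-thymine designs.

I'd therefore start by calibrating the blot against a gel, using a Cy5 template from each spacing.

1. Transcribe each normally and with two replacements for GTP. Using 1 mM ITP plus 4 mM GMP blocks both R-loops, whereas 1 mM 7-deaza-GTP plus 4 mM GMP blocks only the slow one.

2. Prepare a quadruplex-only marker from untranscribed DNA in 100 mM KCl and 40% PEG-200, cooled from 95 °C at 1 °C per minute. Don't score material that migrates with it or appears despite ITP.

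3. Split the normal reaction three ways. Leave one part untreated, and give the others 2.5 U RNase H per 20 µL, either for 5 minutes at 25 °C or for 15 to 30 minutes at 37 °C. The warmer treatment can finish the job, but findings vary between labs, so use your own enzyme stock.

4. Bring the samples to about 0.08% SDS and 10 mM EDTA, load a native gel immediately, and image with direct Cy5 excitation.

5. In each untreated lane, divide the sum of the two R-loop bands by the total DNA signal and multiply by 100.

6. Blot aliquots of the same reactions and see whether the subtracted signals track those percentages.

If a digest clears both bands and the blot tracks the gel, use that digest for your background spots. If either test fails, measure all 24 templates from untreated gel lanes.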